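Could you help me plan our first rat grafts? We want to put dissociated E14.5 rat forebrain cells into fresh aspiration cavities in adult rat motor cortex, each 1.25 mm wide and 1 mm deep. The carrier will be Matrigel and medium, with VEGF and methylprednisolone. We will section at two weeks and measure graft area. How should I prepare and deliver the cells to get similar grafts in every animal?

I would begin with 1 part Matrigel to 4 parts medium. A firmer gel sounds safer, but with dense embryonic mouse forebrain cells in small, fresh cavities in adult mouse cortex, 1:2 and 1:3 often leave gaps against the host and give less consistent sizes. Grafts there are also larger at 1:4 than at 1:3 or 1:5. Whether softness or more even delivery is responsible is unsettled.

Resuspend in the cold mix at about 500,000 cells/µL. Wait for bleeding to stop, deliver 1.23 µL, and add about 0.5 µL more as the tissue absorbs fluid. Give it 10–30 minutes to gel before sealing.

Results differ between labs even in mice, so the benefit needs checking in your rats. Graft several with 1:4 and several with the mix you would otherwise use, keeping lot, density, volume and handling the same. At two weeks, have someone score area, gaps and variability on coded slides. Keep 1:4 for the main series unless the other mix does at least as well.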